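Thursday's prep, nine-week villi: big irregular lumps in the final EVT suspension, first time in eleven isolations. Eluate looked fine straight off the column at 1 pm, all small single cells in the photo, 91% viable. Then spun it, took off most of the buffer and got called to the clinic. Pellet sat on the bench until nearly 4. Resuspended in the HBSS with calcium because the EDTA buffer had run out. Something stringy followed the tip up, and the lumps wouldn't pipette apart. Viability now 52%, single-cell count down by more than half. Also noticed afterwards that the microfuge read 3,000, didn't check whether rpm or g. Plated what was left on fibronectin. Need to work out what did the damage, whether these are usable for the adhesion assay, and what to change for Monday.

My best bet is the three hours as a nearly dry pellet at room temperature. Packed cells died and released DNA, which explains the string and the lumps that wouldn't pipette apart. The eluate was fine, so the digest and column are cleared.

Calcium probably added some aggregation, but wouldn't explain viability falling from 91% to 52%. The spin is the other possible contributor: 3,000 rpm in a microfuge is roughly 600 to 900 g and usually survivable, whereas 3,000 g could do damage. I'll check the display mode before anyone changes it. If any lumps remain, loosening with DNase would confirm the DNA.

I won't use these for the adhesion assay. The survivors are stressed and selected, and clumps make both input and attached counts unreliable. The plate can serve for practice or antibody titration.

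For Monday:

1. I'll make fresh EDTA buffer beforehand (calcium-free PBS, 0.5% BSA, 2 mM EDTA) and keep a reserve aliquot.
2. I'll spin at 300 g for 5 to 10 minutes, checking the units, and resuspend straight away.
3. If I'm called away, the cells stay suspended in serum-containing medium on ice, and I won't start a spin I can't finish. Better still, I'll line up someone to plate them.
4. I'll have DNase I ready. If strings appear, I'll use about 100 µg/mL for 10 to 15 minutes at room temperature in HBSS with calcium and magnesium, since EDTA inhibits it, then filter at 40 to 70 µm and recount.
5. I'll recheck viability just before plating and only run the assay on single cells at about 85% or better.

If lumps return despite prompt handling and the right spin, I'll split the next eluate between EDTA buffer and calcium HBSS to test the buffer. After ten clean preps, nothing upstream needs changing.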